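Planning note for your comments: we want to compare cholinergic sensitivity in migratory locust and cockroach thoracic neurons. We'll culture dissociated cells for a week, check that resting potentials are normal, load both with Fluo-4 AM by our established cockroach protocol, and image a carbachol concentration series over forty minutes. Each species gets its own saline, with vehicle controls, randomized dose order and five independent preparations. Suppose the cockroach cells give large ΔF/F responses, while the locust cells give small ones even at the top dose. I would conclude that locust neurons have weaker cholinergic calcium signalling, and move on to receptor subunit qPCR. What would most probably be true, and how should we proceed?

Does a small ΔF/F have to mean a small calcium rise? No. It also appears when little working dye sits in the cytosol and background dominates the baseline. Fluo-4 AM must enter, be cleaved by esterases and stay inside. Your protocol establishes that only for cockroach cells. Locust neurons could cleave it poorly, trap it in organelles or pump it out.

Could the cells simply be sick? Normal resting potentials and separate salines make that unlikely. Could desensitization or bleaching explain it? Either might flatten later responses, but randomized order should put some high doses early. Carbachol also resists cholinesterase, so faster breakdown is a poor explanation.

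Would any planned control expose a dye problem? I don't see one. A healthy neuron can exclude dye, its vehicle trace will be flat, and five preparations will repeat the same bias. Doesn't dividing by baseline correct for loading? Only when that baseline comes mostly from responsive dye. Autofluorescence and trapped indicator break that assumption.

How plausible is a real deficit? Acetylcholine is a major excitatory transmitter in both insects, and locust thoracic neurons have cholinergic receptors. Their sensitivity could differ, especially after a week in culture. But a subunit difference by qPCR would not settle this, since two species may differ anyway.

I think poor dye loading or retention is the likelier explanation, though I am only moderately sure and cannot name the failing step. Hold the qPCR. First apply ionomycin in calcium-containing saline to sister dishes of both species, at the start and at forty minutes, and compare raw fluorescence increases. If the locust signal is weak or fades, repeat the comparison with Fluo-4 salt delivered by pipette. If it is strong and stable, your interpretation becomes reasonable.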